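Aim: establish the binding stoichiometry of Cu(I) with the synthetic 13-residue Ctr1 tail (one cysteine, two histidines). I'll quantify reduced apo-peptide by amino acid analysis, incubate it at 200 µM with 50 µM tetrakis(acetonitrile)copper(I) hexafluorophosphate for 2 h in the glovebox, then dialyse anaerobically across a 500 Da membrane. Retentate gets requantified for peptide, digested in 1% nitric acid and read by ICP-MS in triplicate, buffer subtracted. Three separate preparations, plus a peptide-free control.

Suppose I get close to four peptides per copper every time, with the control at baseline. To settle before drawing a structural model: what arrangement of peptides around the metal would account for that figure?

The number to compare your result with is what goes into the tube: 200 µM peptide and 50 µM copper is already four peptides per copper. That is only a quarter of an equivalent of metal, so the question is whether any later step separates loaded peptide from empty peptide.

Dialysis won't. A 13-residue peptide weighs roughly 1,500 Da, so a 500 Da membrane retains the apo-peptide along with the complex. Amino acid analysis then counts both, while ICP-MS counts the retained copper. If binding is tight, a 1:1 complex leaves 50 µM loaded peptide and 150 µM free peptide, giving 4:1. A 2:1 complex leaves 100 µM free and also gives 4:1. Volume changes affect both measurements equally, and independent preparations will reproduce the same ratio.

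The copper salt also brings in acetonitrile, which is a Cu(I) ligand, and the membrane could adsorb some metal. Either would have to remove an appreciable share of the copper to matter, pushing the ratio above four. Acetonitrile competes weakly with a thiolate site and dialyses away, and recovering your input ratio would argue against substantial selective loss. The baseline control also makes peptide-independent copper carryover unlikely.

So I wouldn't draw any arrangement from that figure. It would show that the peptide retains essentially all the copper offered, with three quarters of the peptide possibly empty. Repeat with roughly 0.25, 0.5, 1, 2 and 3 copper equivalents, each with a matched peptide-free control, keeping enough acetonitrile present during loading to prevent excess Cu(I) from disproportionating. The plateau in retained copper per peptide gives the binding capacity, which you can check against an anaerobic UV titration of the thiolate-to-copper charge-transfer band. Then use native mass spectrometry to distinguish 1:1 from 2:2 or larger clusters, and X-ray absorption spectroscopy to characterise the coordination.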